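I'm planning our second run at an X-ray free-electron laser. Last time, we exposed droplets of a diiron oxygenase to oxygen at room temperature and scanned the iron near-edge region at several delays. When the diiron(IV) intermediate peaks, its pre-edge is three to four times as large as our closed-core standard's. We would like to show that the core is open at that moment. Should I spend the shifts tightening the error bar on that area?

A more precise area won't settle it. Pre-edge strength reports 3d–4p mixing, which uneven oxo bridges can supply without any terminal Fe=O. In calculations, that distortion can lift a closed core roughly fourfold, into the open-core range, and the ambiguity applies at any light source.

Spend the effort on EXAFS at that delay, using freeze-quenched material at a synchrotron if necessary. Closed cores should have irons about 2.8–3.0 Å apart, and open cores about 3.2 Å or more.

Also quench an iron-57 sample for Mössbauer, checking that its near-edge spectrum shows the same intermediate. Model symmetric closed, skewed closed, and open sites in the protein, then simulate each using its two calculated isomer shifts and the observed quadrupole splitting. A lone narrow doublet disfavors the skewed core, while two doublets leave both possibilities alive.

Those models will also test my numbers for your enzyme, which matters because the evidence behind them is slim. Claim an open core when a long distance and similar irons accompany your strong pre-edge.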